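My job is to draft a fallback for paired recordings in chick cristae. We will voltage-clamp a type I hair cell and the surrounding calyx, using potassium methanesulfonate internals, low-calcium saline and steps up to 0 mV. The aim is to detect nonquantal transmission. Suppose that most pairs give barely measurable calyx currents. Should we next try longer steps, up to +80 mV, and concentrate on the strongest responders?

This would mean pushing harder on a fragile barrier, then selecting for large signals, when the material behind that barrier can itself produce a signal. A search like that can enrich for breakages, and each breakage will feel like progress.

The barrier I'm relying on is the hair cell seal. In young mouse cristae, a K+-filled pipette without its seal can evoke convincing calyx currents, graded and time-locked, with fast and slow phases. Ejected K+ is probably responsible. I don't know that chick behaves alike, but the ingredients are there, and long, extreme steps are hard on seals. My best responders might be the pairs with no hair cell left.

So the next move is to establish which recordings are intact, and only then raise the voltage gradually. I'll put ±10 mV steps around −100 mV into each block and read the hair cell current without leak subtraction. Membrane capacity transients, voltage-dependent activation and tails must all survive in the sweeps I use.

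I'll also compare the calyx jumps at both edges of the command, and fit its relaxation after a direct +10 mV step. If the mouse pattern carries over, false responses should have equal jumps and nearly the same time constant as that relaxation. Partial failures may be subtler. Any response that appears just as the presynaptic signatures disappear gets excluded.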